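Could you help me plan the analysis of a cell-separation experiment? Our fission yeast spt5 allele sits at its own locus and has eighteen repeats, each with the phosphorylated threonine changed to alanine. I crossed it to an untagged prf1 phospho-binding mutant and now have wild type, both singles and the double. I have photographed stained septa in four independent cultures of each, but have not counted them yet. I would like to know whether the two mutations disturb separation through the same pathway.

Your four strains are the right ones for a standard epistasis test. Repeat alleles need extra work when they are built on a shortened array, because the lost length is another mutation and can make partners in one pathway synergize. Eighteen is the native number for fission yeast Spt5, so you can go straight to counting.

First, define a separation defect before opening the images, for example an unseparated chain with more than one septum. Hide the genotypes while you score, and count each chain as one unit throughout.

Second, calculate the defective fraction in each culture. Summarize each genotype with a mean and an interval across its four cultures, since cells from one flask are not independent biological replicates.

Third, work out the expectations. If wild-type defects are negligible and the singles have frequencies a and b, independence predicts a + b − ab, while epistasis predicts about max(a, b). If wild type has an appreciable frequency w, first convert each frequency f to (f − w)/(1 − w).

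Fourth, compare the double with both expectations, including the uncertainty in a and b. A match to the stronger single that falls below independence supports a shared pathway, particularly as this Prf1 domain binds phosphorylated Spt5. A match to independence favours separate effects. A large excess also makes separate contributions plausible, although two partial-function alleles in one pathway can produce it. When defects are rare, the expectations may overlap, in which case report that the counts cannot distinguish them.

Finally, check another phenotype, such as reporter silencing, to see whether the relationship holds beyond cell separation. Your Prf1 is untagged, so you need no tag controls. You can then state the pathway assignment from these four genotypes.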